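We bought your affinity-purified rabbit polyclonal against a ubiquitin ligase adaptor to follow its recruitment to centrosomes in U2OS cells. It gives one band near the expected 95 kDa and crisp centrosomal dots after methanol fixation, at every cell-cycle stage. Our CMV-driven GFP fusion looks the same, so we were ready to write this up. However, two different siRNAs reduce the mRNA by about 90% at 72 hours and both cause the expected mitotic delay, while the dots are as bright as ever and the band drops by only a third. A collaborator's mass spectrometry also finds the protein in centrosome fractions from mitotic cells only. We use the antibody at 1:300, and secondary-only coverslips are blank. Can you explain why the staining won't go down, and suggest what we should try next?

Our antibody is most likely recognising another centrosomal protein, a common problem with rabbit polyclonals. Your phenotype suggests the knockdown works, and the band could include a comigrating protein, even after affinity purification. Secondary-only controls cannot exclude this, and CMV overexpression could separately make mitosis-specific recruitment look permanent. Their agreement therefore validates neither, so please hold off writing up.

Alternatively, a stable centrosomal pool may survive knockdown. To distinguish these, stain and blot CRISPR knockout cells, using an acute pool if the gene is essential. Signal remaining in confirmed knockout cells is off-target. Knockdown for 96 to 120 hours is quicker but less decisive. Peptide blocking won't settle it, since it also blocks cross-reactivity.

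For timing, tag the endogenous gene and film cells, checking that mitosis is normal. If it's dim, use tandem mNeonGreen rather than raising expression. Failing that, express siRNA-resistant GFP fusion at near-native levels, checking rescue. Please also send us your images and lot number so we can investigate.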